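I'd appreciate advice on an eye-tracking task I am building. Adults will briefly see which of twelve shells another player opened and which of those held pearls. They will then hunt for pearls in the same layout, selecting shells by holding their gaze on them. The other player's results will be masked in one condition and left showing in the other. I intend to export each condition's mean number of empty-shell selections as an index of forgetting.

Your export loses which shells each person selected together, and you need that. In timed grid searches, roughly a seventh of adults habitually reproduce a masked demonstration whole, misses too. They know all its locations, but pooled errors resemble general forgetting. Check for this with gaze responses.

Save trial-level selections. Mark as copiers those who match the complete demonstration on half or more of the trials showing an empty shell, and compare conditions. Either a shifted goal or overloaded memory might produce copying, so tabulate copiers on their own and retain them in the overall figures.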